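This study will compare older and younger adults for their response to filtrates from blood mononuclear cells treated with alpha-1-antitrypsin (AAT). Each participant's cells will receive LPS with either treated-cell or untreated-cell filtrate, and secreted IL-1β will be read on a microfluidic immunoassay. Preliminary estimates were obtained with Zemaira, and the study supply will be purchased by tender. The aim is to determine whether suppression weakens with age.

The conventional plan would reuse the preliminary effect size with a modest discount. That fails if the purchased product is inactive, because both age groups would then appear equally unresponsive. Suppression is associated with free Cys232, abundant in Zemaira following reducing purification, and little or none is expected from thiol-poor products such as Prolastin.

We will therefore qualify lots before enrollment. Each will be buffer-exchanged and assayed fluorimetrically, with thiols per molecule calculated as blank-corrected thiol concentration over AAT concentration (77 µM at 4 mg/ml). A known active lot will serve as the benchmark in the absence of a validated cutoff. Data on ATP-triggered release will not inform selection, because that assay reverses the ranking.

Since the association rests on few donors, a within-donor pilot will confirm activity and supply the suppression and variance estimates for sample size. An inactive lot will be replaced by thiol-rich material and retained as a comparator. The primary analysis will compare participants' log ratios of treated to control IL-1β between age groups, using one qualified lot throughout.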